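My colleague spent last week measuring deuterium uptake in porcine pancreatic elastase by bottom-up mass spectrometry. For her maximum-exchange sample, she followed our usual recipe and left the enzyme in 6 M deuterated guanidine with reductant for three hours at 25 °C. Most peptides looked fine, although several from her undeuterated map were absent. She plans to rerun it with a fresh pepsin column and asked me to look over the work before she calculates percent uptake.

A new column cannot recover peptides destroyed before injection. Her recipe assumes instant inactivation, but elastase molecules that unfold late may digest those that unfold early. She should see whether the absent peptides contain alanine, valine or other residues after which elastase cuts.

I recommend remaking the control as a pair. One tube receives a tight-binding active-site inhibitor before any guanidine. A 13-fold molar excess for 30 minutes at 25 °C is a starting guess, to be verified by activity assay. The other receives only solvent and may provide the catalytic peptide, which a covalent inhibitor can shift from its expected mass. Both then follow her original recipe at the labeling deuterium fraction.

Self-cleavage under these conditions is sparsely documented, so the pair must settle the diagnosis. Peptides that return with inhibitor support it, whereas continued absence suggests incomplete inhibition, aggregation or altered digestion.

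Percent uptake is 100 times the sample's mass increase divided by the control's. Rescued peptides should use the inhibited control, and those without any control should remain uncorrected.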